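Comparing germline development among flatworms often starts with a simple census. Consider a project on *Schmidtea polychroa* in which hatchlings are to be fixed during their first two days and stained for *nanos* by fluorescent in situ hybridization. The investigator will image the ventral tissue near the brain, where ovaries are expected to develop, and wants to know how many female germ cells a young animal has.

A related species gives reason to include a second marker. In tyramide-stained, one-day-old sexual *S. mediterranea*, roughly three fifths of anteroventral *nanos*-positive cells lack detectable *piwi-1*, a marker of germ cells and neoblasts. If, as seems likely, those cells lie outside the germline, *nanos* alone overstates female germ cells about 2.5-fold. If *S. polychroa* has a similar population, its census would be affected too, and an extra probe is inexpensive insurance.

First, prepare *nanos* and *piwi-1* probes for this species and stain several hatchlings at each age to be counted. Use the protocol intended for the census, since sensitivity may influence the overlap.

Second, collect confocal stacks and examine neoblasts at the depth of the *nanos* cells. They must show clear *piwi-1* before its absence from a neighbor means anything.

Third, score each channel on its own, then match the calls. Divide the number of double-positive cells by the number of all *nanos*-positive cells to obtain the coexpressing fraction. Keep this calculation to the ovary region. In *S. mediterranea* hatchlings the two markers agree in the testis region, so pooling regions could hide a gap.

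Fourth, if the identity of any *nanos*-only cells matters, add a pan-neuronal marker and a second *nanos* probe that does not overlap the first. If the cells are neurons, the former should label them, and if their signal is nonspecific, the latter should fail to reproduce it. Do not replace the pair with *klf4l* or demand it in addition, as it misses nearly half of female double positives in *S. mediterranea* hatchlings.

Finally, let the measured fraction determine the count. If it is close to one, use the *nanos* total. If it is well below one, start with double positives as the estimate of female germ cells, and report the remainder beside them as unidentified.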